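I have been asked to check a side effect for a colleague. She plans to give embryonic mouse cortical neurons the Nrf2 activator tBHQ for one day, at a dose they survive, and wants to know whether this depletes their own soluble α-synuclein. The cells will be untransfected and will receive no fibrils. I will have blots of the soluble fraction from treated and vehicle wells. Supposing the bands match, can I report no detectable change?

These bands come from the soluble protein that neurons normally make. A flat tBHQ result can mislead when the protein is over-expressed: tBHQ fails to lower it even after trichostatin A lifts the neurons' repression of Nrf2, whereas trichostatin A followed by CDDO-TFEA succeeds. But her pool is endogenous and soluble, and that combination spares it too. Switching drugs would therefore add nothing to her question. I will compare the bands as usual, normalised for loading, and if they match I will report no detectable depletion.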